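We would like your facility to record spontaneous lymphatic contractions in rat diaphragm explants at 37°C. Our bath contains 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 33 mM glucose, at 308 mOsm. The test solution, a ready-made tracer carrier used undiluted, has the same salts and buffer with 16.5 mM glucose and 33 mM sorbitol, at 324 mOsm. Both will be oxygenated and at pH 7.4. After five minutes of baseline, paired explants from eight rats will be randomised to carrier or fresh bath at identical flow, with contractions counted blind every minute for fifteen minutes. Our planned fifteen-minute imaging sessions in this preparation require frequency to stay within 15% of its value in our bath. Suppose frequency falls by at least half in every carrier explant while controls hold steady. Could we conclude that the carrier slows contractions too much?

The carrier halves glucose, introduces sorbitol and raises osmolarity by 16 mOsm, so a fall in frequency could not be assigned to any one of those changes. That would matter for a claim about osmotic control of lymphatic pacemaking. Here, though, the carrier is ready-made and used undiluted, so all three changes will accompany it into every imaging session. Whichever is responsible, the practical consequence is the same.

Explants can run down, and lymphatic rhythm is sensitive to temperature and flow. The controls, however, come from the same rats, age for the same time and undergo a solution change at identical flow. Both solutions are oxygenated and at pH 7.4, with recording at 37°C. Steady controls would leave little room for blaming handling or deterioration, while randomisation and blind counting guard against favouring either group.

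Could the vessels keep their rhythm while the observer counts fewer beats? That would require contractions to become harder to see. Exchanging these small amounts of clear solute barely changes refractive index, so wall contrast should be preserved. Calcium and potassium are unchanged, 16.5 mM glucose remains ample fuel, and a 5% rise in osmolarity is unlikely to make half the contractions imperceptibly weak in every preparation. Weakening that severe would hardly make the carrier suitable anyway.

The timing and size of the supposed effect also fit the question. Recording lasts as long as the planned sessions, so any recovery after fifteen minutes would come too late to help. Counts over a single minute are coarse, and a five-minute baseline might leave a change near 15% debatable. A fall of at least 50% is more than three times that tolerance, however, and its appearance in all eight rats against steady partners is very unlikely to be counting noise.

Yes, that result would justify concluding, with high confidence, that the undiluted carrier slows contractions too much for fifteen-minute imaging in this preparation. The experiment should go ahead as designed.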